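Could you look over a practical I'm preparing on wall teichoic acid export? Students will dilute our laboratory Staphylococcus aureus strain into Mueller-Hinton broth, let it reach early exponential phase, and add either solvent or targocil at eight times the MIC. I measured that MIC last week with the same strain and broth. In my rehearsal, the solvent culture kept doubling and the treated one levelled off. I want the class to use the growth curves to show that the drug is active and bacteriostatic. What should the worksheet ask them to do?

Your design is fine for that purpose. A broth MIC becomes a poor guide when the drug is moved to quite different conditions. In human serum, where S. aureus does not multiply, targocil can leave D-alanylated wall teichoic acid elevated even at very high doses, and there is no growth to inhibit as a sign of activity. That situation calls for comparing inhibitors of different steps and measuring the polymer.

Your cells are dividing in the very medium used for the MIC, so the dose applies and growth arrest is a valid readout. Go ahead as usual.

1. Split one exponential culture into targocil and matched solvent flasks, in triplicate, and include a sterile broth blank.
2. Read optical density at 600 nm every 30 minutes and plot the blank-corrected values on a logarithmic axis.
3. Plate dilutions at drug addition and at the end, because turbidity cannot distinguish living cells from dead ones.

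Students can call the effect bacteriostatic over that period if the control multiplies while treated counts stay roughly level. They need no additional inhibitors or wall extracts.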